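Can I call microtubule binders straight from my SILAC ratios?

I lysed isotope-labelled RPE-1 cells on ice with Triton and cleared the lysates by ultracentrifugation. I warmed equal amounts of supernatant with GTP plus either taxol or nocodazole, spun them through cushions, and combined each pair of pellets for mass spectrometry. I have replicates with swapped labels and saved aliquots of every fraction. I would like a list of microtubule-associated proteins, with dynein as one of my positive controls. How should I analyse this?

Best answer: A protein's signal in a pellet is the sum of its amounts on everything that sediments. A drug ratio therefore reports microtubule association when the rest of the pellet stays constant.

That condition can fail when living cells are treated and then extracted on the dish. Their nuclei stay in the residue, and nocodazole can raise dynein, dynactin, BICD2 and LIS1 there, apparently by sending them to the nuclear envelope. You cleared your lysates before adding the drugs, so there were no nuclei to recruit anything. The ordinary analysis is right, and dynein is a reasonable control.

1. Blot your saved fractions to confirm that tubulin pellets with taxol and stays mostly soluble with nocodazole. Check that a known binder such as MAP4 follows it.
2. Remove contaminants and poorly quantified proteins, then calculate log2(nocodazole/taxol) for each protein in each replicate. Make sure the direction of the drug effect survives the label swap.
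3. Correct for any difference in input. Avoid forcing the median pellet ratio to zero, because much of this pellet may really depend on microtubules.
4. Average the replicates and rank the proteins, with the strongest nocodazole depletion first.
5. Slide a window of ten proteins down the ranking and test each window for enrichment of microtubule annotation. Set your cut-off where enrichment disappears for ten consecutive windows.
6. Treat reproducibly depleted proteins above that cut-off as candidates. Read dynein exactly as you read the others, and take extra confidence when several subunits of a complex fall together.
7. Image the interesting candidates alongside tubulin in cells, with and without nocodazole.

The usual limits of pelleting apply. A protein can come down through a partner without touching tubulin itself, and weak binders can be lost in the cushion, so absence from your list does not exclude binding.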